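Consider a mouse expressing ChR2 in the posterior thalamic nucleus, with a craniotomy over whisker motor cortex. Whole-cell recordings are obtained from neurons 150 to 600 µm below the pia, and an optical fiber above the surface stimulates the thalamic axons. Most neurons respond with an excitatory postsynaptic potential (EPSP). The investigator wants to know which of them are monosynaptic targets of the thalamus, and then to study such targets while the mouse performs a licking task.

Direct and relayed responses can be separated in vivo with tetrodotoxin (TTX) by itself. In slices, TTX typically eliminates all evoked release, and 4-aminopyridine (4-AP) is added to bring the direct part back. In the strongly illuminated intact cortex, the direct part persists, probably because the opsin depolarizes terminals sufficiently without spikes. Routine 4-AP therefore exposes the animal to an unnecessary convulsant.

Begin by measuring each EPSP's amplitude and onset latency. Deliver 2 ms pulses, alone and in brief trains, at about 20 mW across about 400 µm. Power matters, because weak light can slow direct responses until they resemble relayed ones.

Next, cover the surface with 1 mM TTX. This is roughly a thousandfold above a slice bath, but lower doses might leave deep neurons able to relay excitation. Wait until depolarizing current produces no action potentials, then deliver the same pulses. A neuron that still responds is connected. A neuron that no longer responds has no detectable direct input.

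Two controls support this reading. In some cells, abolish the surviving potential with topical NBQX (20 mM) and AP5 (30 mM) to show that it is synaptic. Afterward, inspect sections for opsin-expressing cell bodies in motor cortex, which could masquerade as thalamic input.

After roughly 15 cells, plot the pre-drug latencies of both groups and draw the line that divides them best. Direct EPSPs generally start within about 5 ms. Neurons recorded during licking can then be assigned by latency, without drugs, under matching illumination. Substantial overlap means that TTX remains necessary. Where feasible, verify that the procedure recovers a familiar pattern, such as whisker somatosensory input favoring superficial motor cortex.

The evidence base is modest: the lowest effective dose is undetermined, and weak inputs may escape detection. Calibrate afresh for another pathway, less light, poorer expression or greater depth. Consider 4-AP only when a known direct pathway fails despite verified light delivery and expression.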